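A hasty reader would say that red light does nothing to nitric oxide in retinal pigment cells, since their fluorescent signal doesn't respond in bare buffer. Supply pyruvate, however, and light raises it. The buffer possibly leaves respiration short of fuel.

The same reader would blame maternal separation for the low weight and high stress hormone of early-weaned mice fed recovery gel. Yet separated pups on moistened chow stay near normal, so the protein-poor gel is possibly responsible. Each time, an effect of feeding gets credited to the thing under study.

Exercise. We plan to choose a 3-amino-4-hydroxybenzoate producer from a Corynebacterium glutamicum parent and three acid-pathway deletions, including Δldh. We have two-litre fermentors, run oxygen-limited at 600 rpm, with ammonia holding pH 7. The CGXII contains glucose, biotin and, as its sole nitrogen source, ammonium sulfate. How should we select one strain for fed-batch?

Solution. The strains will be judged on a single, reduced diet. Whenever that happens, performance may reflect what the diet lacks. This CGXII has lost its urea, as the buffer lost its fuel, and the deletion, like separation, stands to take the blame. Expect Δldh to reach about half the parent's biomass. Ranking by growth could therefore eliminate the best producer.

The analogies cannot name the cure, but here it is known that urea brings Δldh growth back to about the parent's level. It may act through nitrogen or through released CO2.

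Before invoking lost NAD+ regeneration, run replicates with and without 5 g/L filter-sterilised urea. Shortlist on titre divided by dry biomass at a common time, and check absolute titre, since a feeble strain can have a flattering ratio. Don't assume that the other deletions can be rescued. Then test the best candidate against the parent in fed-batch, both in the medium that restores growth, and choose on titre, yield and volumetric productivity.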